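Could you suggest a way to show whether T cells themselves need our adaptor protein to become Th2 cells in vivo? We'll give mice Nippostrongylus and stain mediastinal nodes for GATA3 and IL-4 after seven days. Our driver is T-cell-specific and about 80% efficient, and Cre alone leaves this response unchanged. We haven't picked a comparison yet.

Cre toxicity is what most reviewers would query, but your driver alone has no effect. Look instead at who provides the inducing signal. When the differentiating cells are also its source, a few normal cells may be unable to sustain it among many defective ones.

With four fifths of your T cells deleted, IL-4 could run low. That is probably why undeleted cells in such mice can fare as badly as mutants, inviting the mistaken verdict that the protein has no intrinsic job.

That resemblance excludes nothing, so compare mutant and wild-type cells where the response works. Make mixed chimeras, using irradiated CD45.1 hosts and half CD45.2 mutant, half CD45.1/CD45.2 control marrow. Infect no sooner than eight weeks later. Gate live single CD4 cells by donor, and compare GATA3+ IL-4+ frequencies with a paired test. If the control donor responds strongly and the mutant doesn't, the defect is intrinsic. If neither responds, repeat with a smaller mutant share, such as a quarter, for about 80% competent cells.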